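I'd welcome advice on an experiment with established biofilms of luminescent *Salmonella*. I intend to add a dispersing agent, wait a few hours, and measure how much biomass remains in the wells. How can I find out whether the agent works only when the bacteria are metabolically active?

Most people would reach for preservative-strength sodium azide, but silencing a 24-hour Typhimurium biofilm takes far more, around 6% for 2 hours. Your conditions may differ, so titrate 0.5–10% against luminescence, keeping this poison away from acids and drains. Accept a lower dose only if it also reversibly blocks a known metabolism-dependent disperser. Pretreat, then compare agent with vehicle, both with azide retained and after washout. Salt might contribute, so test equimolar sodium chloride too. If it mimics azide, change to low-salt arrest. Otherwise, read a reversible block as a probable need for active cells.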